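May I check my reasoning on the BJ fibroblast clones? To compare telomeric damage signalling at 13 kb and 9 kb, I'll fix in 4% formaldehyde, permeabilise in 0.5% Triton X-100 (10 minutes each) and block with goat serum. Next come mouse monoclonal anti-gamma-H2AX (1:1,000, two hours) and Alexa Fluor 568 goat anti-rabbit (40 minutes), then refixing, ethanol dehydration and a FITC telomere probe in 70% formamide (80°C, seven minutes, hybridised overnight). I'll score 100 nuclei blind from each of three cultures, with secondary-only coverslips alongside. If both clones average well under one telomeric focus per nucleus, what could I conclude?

A telomeric damage focus is scored where an Alexa Fluor 568 spot overlaps a FITC telomere spot, so both labelling chains must work. Here the primary is a mouse antibody, but the secondary recognises rabbit IgG. A damage focus may hold roughly hundreds to thousands of gamma-H2AX molecules and bind plenty of primary, yet recruit almost no fluorophore. Any cross-reaction with mouse IgG would be weak and unreliable, and negligible with a cross-adsorbed secondary.

The FISH should still reveal dozens of the 92 telomeres in a G1 nucleus, making the slides look successful. However, a nucleus with ten damaged telomeres and one with none would both score about zero. The secondary-only coverslips would be blank, as expected in a working assay, so they would not expose the fault.

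The biology makes this easy to miss. Both 13 kb and 9 kb are well above the roughly 4 to 6 kb mean associated with fibroblast senescence, so fewer than one telomeric focus per nucleus is plausible even with proper staining. The clue would be an absence of gamma-H2AX foci anywhere, since normal cultures contain some spontaneous and S-phase signal.

Nothing could be concluded about telomeric damage signalling in either clone from this protocol. The secondary should be replaced with Alexa Fluor 568 goat anti-mouse. Cells fixed about 30 minutes after 1 to 2 Gy should show tens of foci and would confirm that staining survives the FISH steps. With that control working, low counts would support little telomeric damage signalling at either length.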